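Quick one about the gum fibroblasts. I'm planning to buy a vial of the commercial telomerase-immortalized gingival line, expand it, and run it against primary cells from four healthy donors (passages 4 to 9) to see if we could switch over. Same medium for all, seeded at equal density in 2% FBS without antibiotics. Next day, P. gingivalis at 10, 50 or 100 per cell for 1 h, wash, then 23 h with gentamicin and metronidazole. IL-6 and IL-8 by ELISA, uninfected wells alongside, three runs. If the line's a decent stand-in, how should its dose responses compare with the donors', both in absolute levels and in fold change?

I start with what the ELISA sees, which is intact cytokine left after 23 hours: secretion minus destruction. Gingipains degrade IL-6 and IL-8, so a flat curve could conceal a response. However, the wash removes most bacteria and free protease, and antibiotics prevent regrowth. I would expect induction to survive, perhaps flattening at 100 per cell, and degradation should affect both cell types broadly alike.

What would I see if the line could not sense the bacteria? It would still secrete basal cytokine, possibly at donor-like levels, but infected wells would match uninfected ones. Conversely, faster growth or higher basal secretion could give impressive concentrations with little induction. That matters enough that I would check final cell numbers and read both measures together.

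Could one vial mislead me? Local drift would have to substantially alter a signalling pathway during a short expansion. That seems unlikely with fresh, mycoplasma-free stock, so I would attribute a large, consistent difference to the line, whether it arose from its donor or its immortalization.

A decent stand-in should therefore show dose-related increases in both cytokines, with a curve shape and fold changes within or near the donors' range. Baseline and induced levels per cell should also be near that range, which may span severalfold. A modest constant offset is tolerable for relative comparisons, but a flat response while donors respond is disqualifying. Only the experiment can show whether it passes. If it is flat, I would try IL-1β and a TLR2 agonist to distinguish poor secretion from defective bacterial sensing.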